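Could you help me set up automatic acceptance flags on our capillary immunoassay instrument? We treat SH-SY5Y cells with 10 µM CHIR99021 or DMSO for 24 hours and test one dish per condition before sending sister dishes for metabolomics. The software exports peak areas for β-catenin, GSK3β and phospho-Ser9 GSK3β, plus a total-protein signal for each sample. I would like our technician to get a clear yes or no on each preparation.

The usual template divides the phospho peak by the total kinase peak and flags samples whose total differs from control. Its flaw is that CHIR99021 can reduce the amount of GSK3β as well as block its activity, and it does so in your cells at your dose and duration. You would discard properly treated preparations. Moving from membranes to capillaries does not help, because the change is in the lysate.

Build the template this way.

1. Make the total-protein signal your loading reference, and keep all peaks within the linear range. Never use GSK3β as the reference.
2. Calculate each target separately: fold change = (treated peak area/treated total protein) ÷ (DMSO peak area/DMSO total protein).
3. Return a yes when β-catenin increases and loading is comparable. Most importantly, tell your technician in writing that a smaller GSK3β peak is acceptable.
4. Export phospho-Ser9 without a flag. The drug competes with ATP and does not need this phosphorylation. Print any phospho/total ratio beside its two components, since halving the total would double the ratio with no additional phosphorylated protein.
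5. Derive numerical limits from several independent pilot preparations, ideally verified by AXIN2 induction or a Wnt reporter. There is no universal β-catenin threshold, so place yours beyond the scatter among DMSO replicates. If GSK3β drops consistently, count that as supporting evidence.
6. Test the finished flags. Verified preparations should return yes, and one DMSO sample compared with another should return no.

When reviewing traces, read a smaller GSK3β peak with larger β-catenin and steady total protein as consistent with a response. If everything shrinks together, investigate loading or degradation. Neither the typical size nor the mechanism of the GSK3β loss is established, so do not require a drop without validating it, and repeat the pilots if you shorten the exposure or change inhibitors.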